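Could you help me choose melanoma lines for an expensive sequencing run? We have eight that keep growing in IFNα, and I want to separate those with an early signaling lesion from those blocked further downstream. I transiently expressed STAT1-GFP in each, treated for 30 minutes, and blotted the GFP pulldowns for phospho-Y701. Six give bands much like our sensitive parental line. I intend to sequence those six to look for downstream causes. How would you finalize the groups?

Sorting on these bands could put lines with broken receptor signaling into your downstream group. Overexpressed STAT1 can acquire Y701 phosphorylation without any type I interferon signal, so even a severely impaired line may resemble the parent. The pulldown offers no protection, since the tagged protein itself carries that phosphate.

The most valuable step is to repeat the comparison without transfection. Blot endogenous STAT1 in all eight lines, the parent, and an IFNAR1 knockout of the parent, each with and without IFNα. Base your groups on that result.

If some lines require the construct, proceed this way.

1. Pilot decreasing plasmid doses in parental and knockout cells, aiming for endogenous abundance. Keep a dose that leaves the knockout faint and the parent clearly inducible. This remedy is sensible but unproven.
2. Run every line untreated and treated, with untransfected and GFP-only cultures alongside.
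3. Blot input lysates and quantify the fusion and native proteins separately. Native STAT1 can also become phosphorylated in transfected cultures, so it is an unreliable internal reference.
4. Divide phospho-Y701 by total STAT1 in each lane, then divide the treated value by the untreated value. Expect well above one for the parent and about one for the knockout.
5. Trace leftover background. If GFP alone produces it and the knockout loses it, suspect secreted interferon. If it grows with STAT1 dose and survives the knockout, suspect overexpression.

Your original bands may turn out to be valid. Support for this artifact is thin, and STAT1-GFP reports interferon signaling faithfully in some human cells. Nobody knows why systems differ, which is why you need your own controls.

Sequence as downstream candidates the lines whose induction and stimulated signal both resemble the parent's. Examine the receptor and its kinases in the weak responders.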